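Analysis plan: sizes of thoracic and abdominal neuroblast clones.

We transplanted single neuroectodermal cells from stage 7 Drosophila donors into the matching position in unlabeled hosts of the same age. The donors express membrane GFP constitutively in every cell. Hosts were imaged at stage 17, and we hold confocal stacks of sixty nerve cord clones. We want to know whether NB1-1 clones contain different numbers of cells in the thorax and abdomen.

We will treat each clone as the founder's full surviving progeny. First-born cells go missing when marking relies on heat-induced Flybow recombination, which appears to follow delamination and often the first division. Our founders already carried an active marker, so every descendant inherits it, and no later cohort or count adjustment is needed.

We will identify NB1-1 clones by position and axon paths, count their GFP-positive cells, and report the difference between thoracic and abdominal means with a confidence interval, using each host as one observation.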